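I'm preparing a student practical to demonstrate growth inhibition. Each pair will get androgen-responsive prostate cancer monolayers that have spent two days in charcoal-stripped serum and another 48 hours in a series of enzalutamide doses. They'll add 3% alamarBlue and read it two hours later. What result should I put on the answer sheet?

Your students will be measuring work done by drug-treated cells, and a drug can alter that work independently of the outcome you want. Chromatin researchers face this when removing gene-activating cofactors increases production of an introduced protein, possibly disguising its weaker binding. Here, extra dye reduction per cell could persuade the class that an inhibitor promotes growth.

Write "fluorescence above vehicle, with little change in cell number". That is the known behaviour of enzalutamide in such cultures: DNA and ATP stay level or edge down, and cell-free controls don't catch the discrepancy. Pilot it to find the size of the rise, and have students judge growth from DNA or direct counts in matched wells, against stripped-serum vehicle.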